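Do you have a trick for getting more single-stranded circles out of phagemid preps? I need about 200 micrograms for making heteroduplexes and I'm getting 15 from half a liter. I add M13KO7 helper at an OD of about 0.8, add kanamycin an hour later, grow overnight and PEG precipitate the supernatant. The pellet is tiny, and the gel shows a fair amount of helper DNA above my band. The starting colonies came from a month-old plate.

I'd start with fresh cells and infect earlier, since old colonies and dense cultures often infect poorly. Retransform into an F′ host such as XL1-Blue, selecting for both phagemid and F′.

Grow in 2×YT with ampicillin at 37 °C, and add freshly titered M13KO7 at OD 0.1 to 0.2, at about 10 phage per cell. After 60 to 90 minutes, add kanamycin to 70 µg/mL and shake hard overnight in baffled flasks no more than one-fifth full. Precipitate with 4% PEG 8000 and 0.5 M NaCl overnight in the cold, and rinse the bottle walls, where phage smear.

Screen several colonies in 10 mL first, then scale the best to a liter, which should get you near 200 µg. If helper still dominates, regrow it from a single plaque or try VCSM13.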